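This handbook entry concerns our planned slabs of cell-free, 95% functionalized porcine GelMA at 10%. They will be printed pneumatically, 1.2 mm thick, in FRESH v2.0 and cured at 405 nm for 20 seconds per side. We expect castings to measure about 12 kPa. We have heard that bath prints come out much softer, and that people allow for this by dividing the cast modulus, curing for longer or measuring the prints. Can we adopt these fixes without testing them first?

Plan for softer prints and adopt direct measurement straight away. Under these conditions, prints are more than ten times softer than castings, even at 100% infill, and swell about twice as much. Division gives only a first guess, and longer curing needs a test before you depend on it.

1. Divide the cast storage modulus, G′, by 15–20 for planning. A 12 kPa casting suggests 600–800 Pa, which warns you early if the slabs are likely to be too soft.
2. Print and cast from the same ink batch, matching thickness, light exposure and rinsing. This removes avoidable differences between the two sets.
3. Cure some extra prints for longer. Weaker curing is one possible cause of the softness, but dilution, poorly fused filaments or pores left by melted bath particles could also be responsible, so more light may not help.
4. Remove the bath before measuring, because the released print is the object you will use.
5. Measure G′ on 8 mm punches between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. The sandpaper limits slipping. This is the most important step, because its result replaces the guess.
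6. Use about three independent batches and record the extrusion pressure, since prints vary more than castings.
7. Hold spare samples in your culture medium at 37 °C for a day, weigh them wet, freeze-dry them and weigh them again. Swelling is wet mass divided by dry mass. Phosphate-buffered saline gives more swelling than stem cell medium, especially in prints. Swelling cannot substitute for G′.
8. Adopt the longer exposure if it closes much of the gap, since you will then have evidence that it works for your slabs.

Design around roughly 700 Pa today, and report the prints' own modulus, measured at the times when you will use them.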